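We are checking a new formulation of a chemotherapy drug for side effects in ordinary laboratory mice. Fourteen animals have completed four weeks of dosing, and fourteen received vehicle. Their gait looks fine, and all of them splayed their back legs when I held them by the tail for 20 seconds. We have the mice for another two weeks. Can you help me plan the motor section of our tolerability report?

So far, you can report only "no clasping within 20 seconds". Mice with slight nerve damage may keep a normal splay for the first minute or two, with narrowing emerging well after your observation ended.

1. Obtain approval for one six-minute suspension per animal. Do not substitute several short lifts.
2. Secure the tail to a fixed support and film the belly side continuously, ending early for distress.
3. With treatment concealed, measure the hindlimb angle at 1–2 and 4–5 minutes. One reasonable but unvalidated approach is to draw lines from the tail base to both heels every ten seconds, omitting twisting or climbing frames.
4. Average each window within each mouse. Compare groups chiefly on the later value, and report late minus early as well.

These times derive from a single genetic model and may differ after drug exposure. Graph each minute, and verify that most vehicle animals remain spread. Add rotarod and nerve conduction testing, since general weakness could also narrow the angle and normal posture does not rule out nerve injury.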